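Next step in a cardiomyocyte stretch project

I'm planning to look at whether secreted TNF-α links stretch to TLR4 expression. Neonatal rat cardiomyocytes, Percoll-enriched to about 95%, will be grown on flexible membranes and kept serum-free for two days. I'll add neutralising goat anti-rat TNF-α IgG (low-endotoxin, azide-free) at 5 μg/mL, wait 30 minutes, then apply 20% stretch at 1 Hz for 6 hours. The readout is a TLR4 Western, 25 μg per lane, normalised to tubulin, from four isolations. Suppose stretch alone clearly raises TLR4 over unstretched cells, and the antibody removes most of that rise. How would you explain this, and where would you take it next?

A neutralising antibody stays outside the cell, so it acts by intercepting TNF-α before it reaches its receptors. Six hours is enough for stretch to release TNF-α and for the resulting signal, plausibly through NF-κB and MAP kinases, to increase TLR4 protein.

Could goat IgG have suppressed the rise regardless of its specificity? That would require a strong nonspecific effect from a modest 5 μg/mL dose. Your preparation is azide-free and low in endotoxin, which removes the usual causes, and the enriched cultures contain few cells bearing Fc receptors. It is an unlikely explanation for losing most of the response, and matched normal goat IgG can simply be included in the next round.

I would first measure TNF-α in the medium by ELISA over the six hours, expecting it to rise before TLR4 does. Next, I would give resting cells recombinant rat TNF-α to see whether it is sufficient. Then I would transfer medium from stretched to resting cultures, with and without the antibody, to establish that the signal is soluble rather than membrane-bound. Blocking TNFR1 and TNFR2 separately, and measuring TLR4 mRNA, would begin to define the downstream route.

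The best explanation is that stretch raises TLR4 largely through TNF-α released within the culture and acting on the same or neighbouring cells. The remaining rise could reflect incomplete neutralisation or a smaller, independent pathway.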